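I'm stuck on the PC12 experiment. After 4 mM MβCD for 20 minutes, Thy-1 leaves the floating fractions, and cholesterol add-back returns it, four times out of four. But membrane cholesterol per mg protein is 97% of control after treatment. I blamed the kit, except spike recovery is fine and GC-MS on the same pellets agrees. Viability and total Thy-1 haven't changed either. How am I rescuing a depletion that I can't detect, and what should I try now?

My best bet is that MβCD is removing other lipids. Mild treatment can extract phosphatidylcholine and sphingolipids while bulk cholesterol barely moves, and added cholesterol may restore flotation by compensating, so rescue alone doesn't prove depletion. This doesn't hold everywhere, so check it in your cells.

Run mock, MβCD, add-back, time-matched recovery and cholesterol-loaded MβCD on equal cell numbers in serum-free medium. Extract membrane pellets with chloroform and methanol, and quantify phosphatidylcholine, sphingolipids and cholesterol by TLC with standards or LC-MS, per dish and per mg protein. If add-back overshoots control cholesterol or leaves the others low, suspect compensation.

There are three other possibilities:

- Your denominator may be falling too, since MβCD can release protein and vesicles. Recalculate your existing data per dish, and measure cholesterol and protein in whole cells, pellets and medium. Spin cleared medium at 100,000 g for an hour, since shed vesicles pellet while cyclodextrin-bound cholesterol stays soluble.
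- Internal membranes may be masking a small surface loss. Stain unpermeabilised cells with a D4 or ALOD4 probe, which detects accessible cholesterol and can respond sharply to small changes.
- Cholesterol may recover before harvest, particularly if the measured cells see serum again. Harvest immediately on ice, and split one sample between the assay and gradient.

If nothing leaves the cells and the probe signal holds, suspect residual cyclodextrin altering the detergent extraction. Wash more thoroughly and fix the detergent-to-protein ratio.

For now, call the flotation cyclodextrin-sensitive and restored by cholesterol loading, and try cholesterol oxidase or synthesis inhibition as an independent test.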